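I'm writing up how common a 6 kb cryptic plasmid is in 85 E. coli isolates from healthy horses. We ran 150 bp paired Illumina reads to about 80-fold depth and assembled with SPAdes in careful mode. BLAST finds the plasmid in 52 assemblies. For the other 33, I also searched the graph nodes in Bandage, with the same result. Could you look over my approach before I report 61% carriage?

Your contigs and your Bandage graph are products of the same cleaning process, so their agreement amounts to a single check. SPAdes can erase a plasmid from both while the reads still hold all of it, even at 80-fold depth. For now, 61% is a minimum, and the 33 are "not detected in the assembly". Such losses may affect a few percent of plasmids overall, but the evidence is narrow and yours could fare quite differently.

Find out by mapping each of the 33 trimmed read sets to the plasmid alongside its own assembly, which exposes shared sequence as ambiguous. Compute breadth (covered bases / plasmid length) and relative depth (plasmid median / chromosomal median), calibrating both on confirmed carriers and negative controls. Add an isolate to your carriers when breadth is nearly complete and depth matches theirs.

Then rerun the reads through plasmidSPAdes and repeat BLAST, remembering that it too can miss plasmids. Settle borderline isolates by PCR on the sequenced extract. Recalculate prevalence, describing those without plasmid-specific coverage as "not detected in the reads".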